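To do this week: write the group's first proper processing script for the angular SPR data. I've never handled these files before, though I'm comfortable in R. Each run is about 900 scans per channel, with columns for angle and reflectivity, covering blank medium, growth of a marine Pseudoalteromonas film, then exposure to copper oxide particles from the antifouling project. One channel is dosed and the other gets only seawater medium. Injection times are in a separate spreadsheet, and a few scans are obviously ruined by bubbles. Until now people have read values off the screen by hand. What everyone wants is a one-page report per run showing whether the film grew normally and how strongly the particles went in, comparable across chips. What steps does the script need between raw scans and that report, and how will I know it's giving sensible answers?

Build it as four steps: import, reduce each scan, align the channels and report. Track minimum reflectivity as well as angle. SPR sees only the bottom few hundred nanometres, where film loosening can lower the angle for hours even as arriving particles absorb and scatter light, raising the minimum.

First check a few files for units and timestamps, and confirm that the spreadsheet uses the instrument's clock.

For each scan, without rescaling it, fit a parabola to the points within about 0.2° of the minimum to get both values. Also save dip width and, if covered, the critical angle, which helps reveal salinity or temperature changes. Flag bubbles as departures of more than about five MADs from an 11-scan running median (runmed), protecting injection steps and keeping flagged points visible.

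Zero each channel on blank medium. Report growth shift and maximum rate per channel against known good runs, since subtracting channels would cancel growth. For exposure, re-zero both values just before injection and take dosed minus control at a fixed time, and after any rinse. Use the size and speed of a sustained reflectivity rise as the early indicator, comparing only similar particles and doses. Across chips, divide angle shifts by sensitivity from a salt step, and check that starting dip depths match. Call this "near-surface response", because copper-induced restructuring or detachment also affects it.

Use a parameterised Quarto page showing both channels' angle and reflectivity traces, their differences, example dips, those metrics and the rejected scan count.

To validate, match hand readings from three runs, recover a 0.05° shift and a known reflectivity offset added to real scans, and analyse a pretend injection before dosing, which should give roughly zero. Reflectivity may not track penetration for your particles, especially small ones, so check a few chips by confocal.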